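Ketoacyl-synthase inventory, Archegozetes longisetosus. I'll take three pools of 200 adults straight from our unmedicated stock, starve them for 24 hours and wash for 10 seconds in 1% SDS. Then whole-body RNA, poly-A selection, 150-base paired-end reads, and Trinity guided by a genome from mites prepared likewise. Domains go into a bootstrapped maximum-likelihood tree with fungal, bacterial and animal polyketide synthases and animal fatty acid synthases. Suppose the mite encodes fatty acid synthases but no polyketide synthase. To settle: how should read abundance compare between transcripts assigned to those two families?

Let's start with what can put a ketoacyl-synthase read in our library. The mite's fatty acid synthase transcripts are polyadenylated and come from the tissue that supplies nearly all our RNA. A day of starvation may lower their expression, but it would have to virtually silence them for us to lose them in pools of 200 adults.

Could bacteria supply polyketide synthase reads that we mistake for the mite's? The stock is unmedicated, a brief wash won't reach the gut, and a genome prepared the same way may contain microbial scaffolds. However, bacterial messages generally lack long poly-A tails, so selection strongly depletes an already minor RNA fraction, of which polyketide synthases are a tiny part. Rivalling a host metabolic gene would take both a heavy bacterial load and substantial carryover.

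Fungi and eukaryotic food deserve a separate thought, because their messages do survive selection. Starvation and washing reduce that material, though. If it supplied roughly 1% of the messenger RNA, its polyketide synthases would need about a hundred times the relative expression of the mite's fatty acid synthases to draw level. Nothing here suggests that, or a heavy fungal infection.

So we expect fatty acid synthase reads to dominate clearly in all three pools, with polyketide synthase reads absent or at trace background. Any stray hits will probably be fragmentary and poorly covered, and we can check their origin from tree placement and neighbouring genes on their scaffolds.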